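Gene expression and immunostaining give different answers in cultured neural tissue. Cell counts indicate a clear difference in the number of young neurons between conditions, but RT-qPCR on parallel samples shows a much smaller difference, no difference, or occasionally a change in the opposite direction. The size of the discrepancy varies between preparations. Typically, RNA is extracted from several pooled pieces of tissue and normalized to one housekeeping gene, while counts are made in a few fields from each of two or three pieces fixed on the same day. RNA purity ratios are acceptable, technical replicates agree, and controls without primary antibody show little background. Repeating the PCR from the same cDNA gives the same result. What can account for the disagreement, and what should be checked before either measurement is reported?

Most likely, the two methods are measuring different things. Staining counts cells in selected places, whereas qPCR averages transcript over the whole piece. A local change can be diluted by expression elsewhere, and glial growth or neuronal death can shift the denominator enough to reverse the result. Protein can also outlast its message, and a good marker in vivo may not track cell number in culture. In postnatal hippocampal slices, for example, bulk Neurod1 can stay near its starting level while granule cell production collapses. Dcx follows that decline but understates it, and drug treatments can uncouple it from other readouts, so validate your transcript against counts in each condition. Dissect the region you count and compare the same marker, such as Dcx, by both methods.

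Next, suspect the counts. A few fields from two or three pieces can give a convincing difference by chance or field selection, especially if one condition flattens the tissue and changes apparent density. Count blind, sample systematically through the full depth, and estimate totals per piece. Aim for five or six pieces per condition, matched anatomically to those used for RNA.

The third candidate is a housekeeping gene that responds to the condition. Test three or four, such as Hprt1, Ppia, Rpl13a and Ywhaz, and use the geometric mean of the stable ones. Repeating the PCR only establishes precision, and purity ratios say nothing about degradation, so also check RNA integrity, primer efficiency and no-RT controls. Likewise, omitting the primary does not establish antibody specificity, which needs known positive and negative tissue.

Start with the material you have. Run the extra reference genes, Gfap and a mature neuronal marker on the existing cDNA, and have someone recount coded slides. If renormalizing restores agreement, the reference was responsible. If the difference shrinks on recounting, it was sampling. If both results hold but glial or neuronal markers shift, tissue composition is the likely explanation.

Before reporting, plot both effects for each independent preparation and use preparations as your n. If they still disagree, report them separately as cell number and relative expression. Any claim about neuron production should rest on an EdU pulse and chase with a neuronal marker.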